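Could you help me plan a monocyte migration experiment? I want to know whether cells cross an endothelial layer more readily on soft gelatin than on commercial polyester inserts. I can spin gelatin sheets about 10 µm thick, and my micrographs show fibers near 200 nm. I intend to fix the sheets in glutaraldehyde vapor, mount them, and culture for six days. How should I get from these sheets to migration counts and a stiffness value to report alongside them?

Most people would tape the gelatin to a frame and put it straight into the vapor. That makes it easier to carry, but the humidity can still fuse the fibers, and low migration through sealed pores could then be mistaken for an effect of softness. Diluting the glutaraldehyde is no answer, because the sheets would dissolve long before day six.

Build each sheet on a thick, temporary layer of polyvinylpyrrolidone (PVP) fibers instead. You might expect softened PVP to flood the pores, but it seems to soak up moisture and settle into a film underneath, leaving the gelatin fibers their original size.

1. Spin 10% w/v PVP (1.3 MDa) in ethanol to about 175 µm. Begin at 10 kV and 5 mL/h, around 20% relative humidity and 30 °C.
2. Add your 10 µm of gelatin directly on top, calibrating thickness by dispensed volume, and desiccate the stack.
3. Working in a fume hood, seal it over 25% glutaraldehyde for 90 minutes at room temperature. Use the same chamber volume and mat area every time.
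4. Examine both faces by electron microscopy, comparing about 100 gelatin diameters before and after exposure. You want separate fibers above and film below.
5. Clamp the dry stack into the insert with gelatin on the seeding side. Keep it flat, because the backing cracks easily.
6. Immerse it to dissolve the PVP, quench in 2 M glycine for four hours, wash twice with buffered saline, and equilibrate in medium. Any ethanol disinfection must follow clamping.
7. Measure stiffness on wet spares without PVP. The dry stack can read ten thousand times too high or more.
8. Grow the endothelium, add monocytes, and divide the number crossing by the number added. Include inserts without endothelium, since the two materials also differ in pore structure.

The backing's benefit has not been quantified, so process some bare gelatin in your first batch and compare the images.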